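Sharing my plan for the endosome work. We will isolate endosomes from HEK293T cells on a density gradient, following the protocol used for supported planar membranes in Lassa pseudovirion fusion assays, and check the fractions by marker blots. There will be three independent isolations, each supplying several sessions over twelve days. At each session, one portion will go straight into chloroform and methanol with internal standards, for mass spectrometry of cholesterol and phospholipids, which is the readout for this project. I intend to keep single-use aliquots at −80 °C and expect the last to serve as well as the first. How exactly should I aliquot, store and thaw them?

What has to survive storage here? Only the lipid molecules do. Freezing can rupture vesicles and damage proteins, which could matter for making planar membranes or measuring fusion. But your samples go straight into solvent, so membrane integrity is irrelevant.

Will the lipids change in twelve days? I expect very little change at −80 °C. Cholesterol and the major phospholipids are stable over that time. Oxidation should be slow, and lipases mainly matter while the sample is thawed. Single-use aliquots keep that period short.

Could the gradient medium interfere? Most sucrose or iodixanol should enter the aqueous phase. Any carryover should be similar across aliquots, and the internal standards help correct for it. Could broken membranes be lost? They could if you pelleted them after thawing, but extracting the whole aliquot avoids that.

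So is the plan sound? Yes. I am confident that the last aliquot should serve as well as the first, and I would go ahead.

How would I do it? On the day of isolation, I would pool the chosen fractions on ice, keeping the three isolations separate. I would mix gently and dispense one extraction's worth, perhaps 50 to 100 µL, into small freezer-safe glass tubes with PTFE-lined caps. I would remix as I went and make a couple of spares. No cryoprotectant is needed. I would freeze them all promptly on dry ice, including the first session's portion, and store them tightly capped at −80 °C.

At each session, I would move one tube onto ice and add cold methanol and the internal standards as it thaws. Then I would add the chloroform, vortex, and extract the entire contents in that tube.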